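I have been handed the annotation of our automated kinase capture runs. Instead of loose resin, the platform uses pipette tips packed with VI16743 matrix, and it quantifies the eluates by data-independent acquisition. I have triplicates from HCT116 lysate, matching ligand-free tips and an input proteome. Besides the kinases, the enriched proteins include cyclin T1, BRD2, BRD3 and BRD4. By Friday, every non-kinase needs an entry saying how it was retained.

I could pair BRD4 with CDK9 and move on, but a matrix this broad catches CDK9 regardless. That pairing would also leave BRD2 and BRD3 unexplained, since both lack BRD4's C-terminal motif for recruiting CDK9-cyclin T.

What do all three share? They have bromodomains, whose acetyl-lysine pockets can accept kinase inhibitors even without a recognizable acetyl-lysine mimic. VI16743 is among several unrelated ligands known to enrich the trio, and packing it into tips changes none of that chemistry.

So I will enter each as "putative direct binder, probably through its bromodomains; indirect capture not excluded." I need that hedge because the evidence for VI16743 is enrichment alone.

My ligand-free tips should define background. A kinase-inactive analogue might still bind bromodomains and make me discard real targets.

Next I will request separate dose series of free VI16743, JQ1 and a selective CDK9 inhibitor. The first only tests specificity, as partners leave with their targets. Loss with JQ1, plus retention while CDK9 is displaced, would support my entry. If BRD4 follows CDK9 off the tips, I will revise it to indirect capture.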